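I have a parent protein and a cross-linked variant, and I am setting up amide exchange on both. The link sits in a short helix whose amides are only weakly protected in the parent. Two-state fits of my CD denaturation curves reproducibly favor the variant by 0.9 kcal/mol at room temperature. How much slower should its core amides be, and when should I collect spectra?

Expect little slowing, with the predicted four- to fivefold as a likely ceiling. Weak protection marks that helix as labile, and securing it can shift the CD curve while scarcely affecting core opening. Sample both proteins together, densely from a quarter of the parent's core half-life to three half-lives, aiming for 5% precision. Record early spectra for amides near the link, which may respond more. Because the precedent is thin, keep a few late points too. Under EX2 conditions, take the global gain from the slowest core amides as RT ln(PF_variant/PF_parent), where PF = k_intrinsic/k_observed.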